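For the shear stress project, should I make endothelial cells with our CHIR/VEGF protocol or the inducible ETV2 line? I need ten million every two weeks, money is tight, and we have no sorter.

I'd use the ETV2 line, provided it already converts well in your hands. It can exceed 90% endothelial cells without sorting, whereas CHIR/VEGF usually gives a mixture that needs purifying, and it generally costs less in growth factors.

Make one large batch and bank it. Seed about two million cells per six-well well and, once nearly confluent the next day, induce for three days with 1 µg/ml doxycycline in plain DMEM/F12, changed daily. Insulin lowers purity, so don't substitute Advanced DMEM/F12. Expect fewer cells than you plated, then expand for a passage on collagen IV in endothelial serum-free medium with 2% B-27 and 20 ng/ml FGF2. Adding 10 µM SB431542 helps limit mesenchymal drift. Freeze at two to three million per vial and thaw about a week before each run. Ten million cells is roughly two confluent T175s, but measure induction yield and expansion on a test vial before sizing the bank.

Before scaling up, check that over 90% remain CD31/CD144 positive a week after dox withdrawal, by analyser or immunostaining. Then test a confluent monolayer on fibronectin at about 15 dyn/cm² for 24 to 48 hours, looking for retention, alignment and KLF2 induction. Ramp the flow up gradually to limit detachment, and wash out SB431542 beforehand because it can alter shear signalling.

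CHIR/VEGF is better if you need several donor lines, care about normal developmental specification, or find the ETV2 cells respond poorly to flow. CD144 magnetic beads will purify either product without a sorter, and doing that once per bank keeps the cost down.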